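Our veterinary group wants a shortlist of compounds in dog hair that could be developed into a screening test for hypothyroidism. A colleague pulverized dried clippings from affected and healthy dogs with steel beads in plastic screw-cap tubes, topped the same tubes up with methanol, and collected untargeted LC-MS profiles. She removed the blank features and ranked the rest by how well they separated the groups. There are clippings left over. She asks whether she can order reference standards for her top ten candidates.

She should hold the order. Steel beads scuff plastic tubes, including good ones, and methanol then leaches contaminants that can suppress real signals. Useful markers may therefore be missing or misranked, and removing blank features cannot repair that.

I recommend milling the leftover clippings and moving each powder, still dry and free of beads, into a clean, preweighed tube without scraping or rinsing. She should weigh it, then add methanol. Dividing every intensity by the mass actually transferred corrects for the powder lost. The shortlist should come from those new profiles.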